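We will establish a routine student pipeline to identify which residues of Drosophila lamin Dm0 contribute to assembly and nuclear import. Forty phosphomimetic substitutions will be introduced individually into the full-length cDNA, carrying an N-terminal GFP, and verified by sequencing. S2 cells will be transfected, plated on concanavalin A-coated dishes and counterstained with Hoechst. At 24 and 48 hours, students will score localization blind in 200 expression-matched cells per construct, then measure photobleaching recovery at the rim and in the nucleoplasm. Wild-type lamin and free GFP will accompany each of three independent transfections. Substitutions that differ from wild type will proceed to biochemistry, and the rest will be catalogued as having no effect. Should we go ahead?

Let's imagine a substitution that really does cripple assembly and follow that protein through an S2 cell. What would hold it at the rim if it could not polymerize? Dm0 is a B-type lamin, and our full-length, N-terminally tagged construct keeps its C-terminal CaaX motif. It will be farnesylated, giving it a membrane anchor that needs no assembly. That anchor could both retain it at the envelope and slow its recovery after bleaching. Our two readouts would then agree for the same misleading reason, and a real defect would be catalogued as no effect. Envelope retention could obscure weakened import too.

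I would go ahead only after making wild type and all forty mutants in a second version, with the CaaX cysteine changed to serine. Losing the anchor itself weakens rim targeting, so each mutant must be compared with wild type in the same background. A difference in either version goes to biochemistry. Since endogenous lamin could still compensate, the rest should be recorded as having no detected defect.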